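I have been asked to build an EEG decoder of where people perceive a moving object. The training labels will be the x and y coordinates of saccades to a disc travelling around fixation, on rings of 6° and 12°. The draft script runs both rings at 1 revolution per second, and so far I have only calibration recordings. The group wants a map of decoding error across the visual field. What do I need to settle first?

I must cap the disc's speed by the saccade gain my labels need. Although attention can follow 1 rev/s, outer-ring saccades would fall roughly a third short, and my decoder would learn that shortfall as perception.

Gain, or amplitude over radius, is roughly 0.39 + 0.56 exp(−0.010v), with v in degrees per second. Accepting 0.85 allows about 20°/s. Dividing by each circumference gives me 0.53 rev/s at 6° and 0.26 at 12°. Evidence that linear speed is what matters is limited, so I'll check gain on both rings before collecting labels.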